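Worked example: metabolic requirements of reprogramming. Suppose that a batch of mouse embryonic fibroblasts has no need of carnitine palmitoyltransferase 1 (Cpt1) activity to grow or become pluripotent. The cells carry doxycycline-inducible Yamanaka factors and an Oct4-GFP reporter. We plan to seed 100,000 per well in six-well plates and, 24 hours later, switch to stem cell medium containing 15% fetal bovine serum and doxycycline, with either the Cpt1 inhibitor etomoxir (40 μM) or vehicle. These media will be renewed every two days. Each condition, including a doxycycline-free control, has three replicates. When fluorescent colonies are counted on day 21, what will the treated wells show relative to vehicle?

Since these cells don't need Cpt1, any difference would have to come from something else the treatment does.

The strongest candidate is etomoxir itself. It is a reactive epoxide that cells convert to a CoA ester, and at high concentrations it can tie up free CoA, inhibit respiratory complex I and disturb mitochondrial adenine nucleotide exchange. Forty micromolar exceeds what Cpt1 inhibition requires, and twenty days gives a small growth penalty time to accumulate. However, the pronounced effects mainly belong to concentrations of roughly 100–200 μM, and albumin in 15% serum will bind some of this lipophilic drug. Reprogramming cells also rely increasingly on glycolysis. Some oxidative stress or altered lipid signalling remains possible, but mild slowing would tend to shrink colonies before eliminating them, and day 21 gives slower colonies time to appear.

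The solvent and feeding schedule are less concerning. A typical stock would contribute around 0.1% DMSO or less, or just water for the sodium salt, and the vehicle wells match it. Replacing the medium renews the dose rather than adding successive doses together. Doxycycline can impair mitochondrial translation and might sensitise cells to etomoxir, but both arms receive it, and a large interaction is unlikely at ordinary induction doses.

Blocking fatty acid oxidation could also divert serum lipids into droplets and alter background fluorescence. That diffuse or granular signal would hardly mimic compact Oct4-GFP colonies.

The treated wells should therefore most likely show about the same number of fluorescent colonies as vehicle, with essentially none without doxycycline. If a clear reduction did appear, under your premise it would be off-target, and repeating at about 3–5 μM with confirmed inhibition of fatty acid oxidation would be the useful check.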